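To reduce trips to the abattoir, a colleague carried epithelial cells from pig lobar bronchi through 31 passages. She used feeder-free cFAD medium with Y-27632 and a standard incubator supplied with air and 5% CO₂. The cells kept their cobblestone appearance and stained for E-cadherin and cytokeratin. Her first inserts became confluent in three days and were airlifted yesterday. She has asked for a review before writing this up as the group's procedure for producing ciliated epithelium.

The procedure needs one major change, which is to expand the cells at 2% O₂. After this many passages in ambient oxygen, cells still cover an insert, but they almost always round up and lift off within about two weeks. Their organoids break apart too. Appearance, growth and markers give no warning, and neither low oxygen nor Y-27632 during differentiation repairs the problem. She can keep watching these inserts, but should start again as follows.

1. Place a new isolate in a humidified incubator at 37 °C with 2% O₂, 5% CO₂ and balance nitrogen. Use that atmosphere for every passage.
2. Culture on collagen I in 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed cell shapes are normal until passages 10 to 13. Freeze stocks periodically.
3. Plate 200,000 cells/cm² on inserts. Once they are confluent, after two to four days, feed differentiation medium from underneath only.
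4. Carry out differentiation in ambient oxygen, still with Y-27632. Late-passage layers deprived of it generally develop holes.
5. For every pig, follow trial inserts at the intended passage for at least three weeks, with and without inhibitor. Calculate resistance as (sample ohms − blank ohms) × membrane area. Good layers can stay above roughly 1,000 Ω·cm², whereas detachment or a return to baseline by day 14 signals failure.
6. Stain for cilia and for mucins separately, expecting less differentiation than young cultures give.

Her write-up should say that this advice rests on limited work from a single laboratory, which is why the trial inserts matter. The mechanism and the passage at which trouble starts are unknown, and 2% is a supported setting that has not been shown to be the best one.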